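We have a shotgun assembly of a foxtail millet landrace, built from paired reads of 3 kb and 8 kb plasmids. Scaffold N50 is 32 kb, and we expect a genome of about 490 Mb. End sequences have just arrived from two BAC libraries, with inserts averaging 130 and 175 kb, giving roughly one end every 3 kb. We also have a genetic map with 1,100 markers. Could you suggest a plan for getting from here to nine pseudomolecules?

Lengthen your scaffolds with links from another foxtail millet assembly before you use any BAC pairs. Your inserts span four or five scaffolds, so the pairs skip immediate neighbors. Those neighbors end up in separate, interleaved chains, each recording the others' sequence as gaps, and the total span can approach double the true length. Dense ends do not prevent this. Fingerprint maps are too coarse to fix it, and a global position solver may fail too, since insert sizes scatter by about a scaffold length.

Require at least two pieces of supporting evidence for every join.

1. Finish the plasmid scaffolding, using the 3 kb pairs and then the 8 kb pairs.
2. Download an independently built assembly of a close, collinear cultivar. A fragmented draft will serve, because most of its breaks will differ from yours. If none is suitable, sequence 40 kb fosmid ends to replace steps 3 and 4.
3. Align the assemblies, setting the identity cutoff from their divergence in single-copy sequence. Chain good hits into unique anchors by dynamic programming, allowing small gaps for polymorphic repeats.
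4. Join your scaffolds wherever they anchor consecutively on one scaffold of the other cultivar. Take order, orientation and approximate gap sizes, but no bases, so your landrace keeps its own variants.
5. Add the 130 kb BAC pairs, then the 175 kb pairs, and anchor to the map.

Afterward, compare total span with a genome size estimated from your original scaffolds plus unassembled reads. A large excess suggests interleaving. Count full-length cDNAs that align intact to mapped sequence, and confirm that unplaced pieces are gene poor.

Experience with this approach is narrow, and borrowed order can conceal real rearrangements, so plot genetic against physical marker positions. Conflicts shared by both independent assemblies point toward map errors.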